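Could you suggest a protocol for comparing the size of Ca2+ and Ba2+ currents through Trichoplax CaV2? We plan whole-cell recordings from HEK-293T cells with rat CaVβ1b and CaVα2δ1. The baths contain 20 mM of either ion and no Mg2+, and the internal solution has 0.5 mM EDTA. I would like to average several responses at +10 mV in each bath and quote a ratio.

With plain steps, your ratio would depend on how many responses you averaged. This channel's Ca2+ peaks repeat well, but its Ba2+ peaks get smaller each time, and extending the rest to a minute does not prevent it. Any current-voltage curve would be skewed too.

Keep the cells at -100 mV and leave 30 s between sweeps. Starting with the first sweep, go to -200 mV for 50 ms directly before each step to +10 mV. This stops the Ba2+ decline. Use the identical waveform in Ca2+, then divide the mean Ba2+ peak by the mean Ca2+ peak.

Expect a steady Ba2+ current about one and a half times the Ca2+ current. Without the prepulse it would start at roughly four times, so the protocol has a large effect on your number. Which figure reflects how well the ions permeate is not established. Quote yours as a ratio of peak currents, and give the prepulse voltage and duration beside it.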